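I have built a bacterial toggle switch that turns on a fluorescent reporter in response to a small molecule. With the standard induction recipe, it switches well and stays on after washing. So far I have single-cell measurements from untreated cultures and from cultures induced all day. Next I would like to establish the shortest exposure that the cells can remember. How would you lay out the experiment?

Lay it out as a grid, with concentration along one side and exposure along the other. A time course using only your recipe could mislead you, because an amount that suffices all day may barely act in a short pulse. Raising it fivefold can bring a requirement of hours down to around half an hour, although the gain has to be measured for each circuit.

Make the rows 1, 2.5, 5 and 10 times your standard concentration. Make the columns 15, 30 and 60 minutes, plus your all-day treatment. Watch for slowed growth in the upper rows.

End each pulse with two washes, then grow the cells through several divisions in plain medium. A pulsed control without the feedback repressor should go dark, showing that lasting signal reflects memory. Count cells brighter than the untreated population.

In every row, mark the first duration giving the fraction you require. That fraction may level off well short of all cells. Add rows until extra inducer is useless or harmful, then sample closely near the boundary. Quote each minimum with its dose, on fraction and time after washing.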